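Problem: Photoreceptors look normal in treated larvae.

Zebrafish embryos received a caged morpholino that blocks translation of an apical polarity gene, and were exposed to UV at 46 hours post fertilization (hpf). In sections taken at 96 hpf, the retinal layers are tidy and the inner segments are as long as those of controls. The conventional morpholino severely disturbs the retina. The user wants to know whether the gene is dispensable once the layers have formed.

Likely cause: A translation blocker removes none of the protein that a cell already contains. Release, target binding and protein decay may together require almost a day. Photoreceptors begin differentiating near 52 hpf, so exposure at 46 hpf allows only six hours, and even ten is likely to be too few. The gene may well still be needed.

Remedy: Repeat with UV at about 30 hpf, following the rule that exposure time equals onset minus roughly 22 hours. Do not wait for layering to finish. It is largely spared at this setting, probably because the old protein lingers.

Work through the following points when you repeat the experiment.

1. Verify the reagent and lamp. Pair the morpholino with its photocleavable strand at about 1:1, and confirm that exposure at 5 hpf gives the conventional defect. If 5–10 minutes is insufficient, extend toward 20.

2. Split a clutch among 24, 30, 36 and 42 hpf exposures. Settle on the latest that reliably shortens the apical domain without disturbing the layers.

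3. Immunostain at 52 hpf. Accept a negative finding only if the target is depleted by then.

4. Fix unexposed, injected siblings with the other larvae, since the morpholino can escape its cage over several days.

5. Establish that photoreceptors have differentiated, and count them. Rod numbers may fall by half or more, and knocking down two redundant paralogs can leave almost no cells to measure.

6. Present the counts beside the apical fraction, A/B. Measure A from the outer limiting membrane and B from the outer plexiform layer, both to the inner segment tip.

Alternative: Where treatment has to start late, use a direct inhibitor if one exists. Inhibiting a polarity kinase can still work at 50 hpf.

Limits: These times rest on only a few genes, and slow decay is an inferred explanation. Your staining and time series will show whether your target permits later exposure.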